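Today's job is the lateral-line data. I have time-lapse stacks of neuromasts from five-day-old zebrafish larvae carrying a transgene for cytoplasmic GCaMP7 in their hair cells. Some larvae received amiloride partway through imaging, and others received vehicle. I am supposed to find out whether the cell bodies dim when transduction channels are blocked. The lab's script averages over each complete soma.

Does it matter that the script includes the top of the cell? It would with Fluo-4 AM, where dye apparently caught in apical organelles stays lit during block and dilutes the drop. Then I would measure only the basal half. But these fish express a protein sensor in the cytoplasm, and no ester was applied for organelles to take up. I will run the script as written, subtract background, divide each soma's signal after amiloride by its starting value, and compare the per-larva averages with vehicle.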